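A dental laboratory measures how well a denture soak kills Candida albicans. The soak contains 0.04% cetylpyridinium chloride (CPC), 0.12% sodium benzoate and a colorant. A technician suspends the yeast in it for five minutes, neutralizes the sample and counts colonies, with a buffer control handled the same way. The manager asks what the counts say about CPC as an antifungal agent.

**Question 1. If the soak without CPC kills no yeast, do the counts give CPC's potency?**

No. Ingredients that kill nothing can still suppress the active. Benzoate can weaken CPC, so the soak may greatly understate it, however reproducible the counts are.

**Question 2. Is there enough benzoate to deserve attention?**

Yes. Applying mM = 10,000 × percent (w/v) / molecular weight, with 144 for sodium benzoate and 340 for CPC, gives about 8.3 and 1.2 mM. However, the evidence for interference is sparse and comes from virus assays, so its presence and size in yeast need testing.

**Question 3. Which experiment answers the manager?**

Assay 0.04% CPC alone beside the soak, its CPC-free base, and CPC plus each additive. Hold pH, soil and time constant, verify neutralization, and calculate log10(control count / treated count). CPC alone supplies the potency. An additive that lowers the reduction beyond replicate variation is an antagonist. If both sets of plates are blank, shorten the soak. Finish by checking that the recombined ingredients match the product.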